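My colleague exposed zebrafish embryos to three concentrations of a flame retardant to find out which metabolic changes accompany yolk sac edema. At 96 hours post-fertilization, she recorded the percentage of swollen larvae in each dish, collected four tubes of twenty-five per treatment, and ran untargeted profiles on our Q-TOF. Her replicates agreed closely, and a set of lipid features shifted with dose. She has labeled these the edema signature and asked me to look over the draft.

Calling these features an edema signature would attribute to swollen larvae a change that could have come from any animal in the tube. A large shift in a few fish and a small shift in all of them can give the same average. The close agreement is little comfort, since averaging hides individual differences.

The extra tissue may not have bought anything either. A sensitive Q-TOF can recover about as many filtered features from a lone larva as from ten. That does not hold in every lab, so she should compare extracts of one, two and ten, checking both filtered counts and her lipids.

Unless singles clearly fall short, I recommend repeating the exposure with one embryo per well and same-clutch vehicle controls. Each survivor should be scored, frozen, freeze-dried and milled separately in 500 µL of 80% isopropanol. She needs 8–12 per condition, with and without edema, and a pool of spare controls solely as a technical reference. Marking edema on a principal component plot will then show whether affected animals separate from their equally exposed siblings.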